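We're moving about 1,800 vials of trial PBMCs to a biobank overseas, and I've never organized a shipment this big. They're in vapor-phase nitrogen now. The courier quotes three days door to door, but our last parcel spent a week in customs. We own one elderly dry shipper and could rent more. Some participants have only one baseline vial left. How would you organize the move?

I'd rent validated dry shippers from a specialist cryogenic courier and send a small pilot of expendable vials, followed by at least two main shipments. Release each only after the previous one checks out, including viability and recovery for the pilot. Split each participant's vials between shipments. Send sole baseline vials once the route is proven, spread across loads, or keep them until needed if the protocol allows.

Plan for two weeks in transit and ask for the loaded, dynamic hold time, since the static rating is optimistic and tipping shortens it sharply. Each shipper needs a temperature logger, ideally with live tracking, and a written plan for nitrogen top-ups during delays. Leave your elderly shipper for local transfers.

Have a customs broker find out what held up the last parcel and review the permits and invoice beforehand. Confirm that consent, ethics approval and the transfer agreement cover export, and have a trained shipper classify the samples, usually as UN3373 or exempt human specimens.

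Agree on the manifest and box format with the biobank. You'll have roughly 18 to 23 full boxes, so check rack capacity. Charge shippers for at least 24 hours or as specified, verify by weight, and sort vials in nitrogen vapor to keep them below −150°C. Dispatch on a Monday, clear of holidays in both countries, with a named recipient waiting.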